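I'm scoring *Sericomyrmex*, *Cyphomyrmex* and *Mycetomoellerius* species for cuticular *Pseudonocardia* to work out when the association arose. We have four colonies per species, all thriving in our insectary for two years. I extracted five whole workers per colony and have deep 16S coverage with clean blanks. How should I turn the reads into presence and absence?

Counting these detections could add false hosts and make the association look too old. Captive workers can acquire *Pseudonocardia*, and whole workers include nearly identical gut forms. Clean blanks exclude neither, so code these species unknown for now. Preserve newly emerged workers and foragers from several wild colonies at collection, then sequence propleural plates and guts separately, without culturing. Score consistently positive field plates as present and adequately sampled negative ones as absent at that body site. If only insectary plates prove positive, report probable laboratory acquisition.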